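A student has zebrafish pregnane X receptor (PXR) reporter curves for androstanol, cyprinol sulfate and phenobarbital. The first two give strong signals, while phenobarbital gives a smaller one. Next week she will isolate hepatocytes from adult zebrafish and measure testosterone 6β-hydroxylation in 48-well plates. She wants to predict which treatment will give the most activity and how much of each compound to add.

Her two strong agonists are a steroid and a bile salt, classes that liver cells routinely process. Consider how that could affect the curves.

At intracellular concentration X, simple binding gives receptor occupancy X/(K + X), where K is the dissociation constant. Both assays share the receptor, so their active concentrations can roughly agree. Enzyme accumulation, however, also depends on how long activation lasts and how each cell converts it into protein. A ligand cleared early could therefore excel in the reporter yet induce little. This explanation is untested, and she can check it by replenishing the compound or assaying the medium.

It follows that curve position and height need separate estimates. She should choose doses from the reporter, extend phenobarbital to 3 mM with viability checks, expose for 48 hours and fit:

activity = baseline + (maximum − baseline) × C^n/(EC50^n + C^n).

Here C is applied concentration, EC50 is the half-maximal concentration and n is the slope. She should rank the hepatocyte maxima, provisionally expecting little from cyprinol sulfate and about twice as much activity from phenobarbital as from androstanol, although fish lack the constitutive androstane receptor.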